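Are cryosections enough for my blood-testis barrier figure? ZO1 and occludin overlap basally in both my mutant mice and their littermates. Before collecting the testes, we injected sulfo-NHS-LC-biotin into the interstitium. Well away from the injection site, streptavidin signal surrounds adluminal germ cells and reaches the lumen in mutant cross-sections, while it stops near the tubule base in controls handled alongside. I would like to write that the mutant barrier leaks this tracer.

**Best answer:** Yes, sections support that claim. They fall short when someone takes basal ZO1 and occludin as evidence of a connected network, because an edge-on cut can conceal fragmentation. Continuity has to be judged from confocal surface views of whole-mount tubules. Your evidence is how far the biotin traveled toward the lumen, and a cross-section shows that directly. Go ahead and count the fraction of tubule profiles with adluminal tracer in each mouse, compare the genotypes using identical imaging settings, and report the leak.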